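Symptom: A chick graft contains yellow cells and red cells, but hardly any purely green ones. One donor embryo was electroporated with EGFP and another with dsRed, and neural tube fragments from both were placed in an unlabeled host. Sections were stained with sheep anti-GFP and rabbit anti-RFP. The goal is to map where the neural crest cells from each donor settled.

Explanation: Each donor received one reporter, so widespread double labeling suggests a detection problem. A rabbit anti-RFP can recognize EGFP too, turning EGFP cells yellow while dsRed cells stay red. Mapping the red channel directly would merge the two populations.

Diagnosis: Process tissue with each reporter alone exactly as you processed the grafts, including both primaries. Look for red in the EGFP tissue at all expression levels. If it is present, leave anti-RFP off an adjacent section. Red that vanishes implicates that primary. Red that persists calls for checking secondary binding, channel leakage and autofluorescence. How often this cross-reaction occurs, and how strongly in sections, is not established.

Solution: Once the controls confirm the pattern, you can keep your images. Assign every green cell to the EGFP donor, however red it looks, and assign red-only cells to the dsRed donor. Verify that the dsRed control has no green signal.

Limit: This rule requires one reporter per cell. If you later deliver both plasmids together, use a validated antibody or native dsRed fluorescence.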